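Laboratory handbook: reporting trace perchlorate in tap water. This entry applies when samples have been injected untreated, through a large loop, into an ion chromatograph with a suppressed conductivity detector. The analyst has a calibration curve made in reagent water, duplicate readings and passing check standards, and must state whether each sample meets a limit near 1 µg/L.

1. Hold results just below the limit. Ordinary anions distort perchlorate's peak, so readings can be 30–50% low despite passing checks.
2. Spike similar perchlorate-free water at the limit and inject your usual volume, because losses grow with larger injections and lower concentrations.
3. Divide its response by an equal reagent-water standard's to obtain recovery. Laboratories' findings vary, so check your own system.
4. Divide readings by that recovery to estimate true concentrations. Report estimates above the limit as probable exceedances, and confirm by mass spectrometry because corrections are provisional.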